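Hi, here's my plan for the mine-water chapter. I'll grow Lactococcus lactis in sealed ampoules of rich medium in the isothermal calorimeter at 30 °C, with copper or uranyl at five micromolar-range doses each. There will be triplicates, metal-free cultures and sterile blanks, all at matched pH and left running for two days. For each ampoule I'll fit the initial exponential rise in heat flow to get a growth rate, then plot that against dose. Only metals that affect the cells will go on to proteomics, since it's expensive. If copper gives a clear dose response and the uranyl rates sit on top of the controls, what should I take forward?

What would matching rates tell me? They would show that uranyl did not measurably slow early growth. The proteomics gate asks something broader, which is whether the cells are affected at all.

Could the assay simply be faulty? Matched pH covers acidity from the metal stocks. Sterile blanks cover chemical heat. Sealed ampoules suit a fermenting organism, so oxygen depletion worries me little. A copper response would also show that the fit can detect inhibition.

Could the medium hide the uranyl? Yes, in part. Phosphate and organic ligands bind it strongly, so the free concentration may start far below the dose. But does that stay fixed for two days? Probably not. Lactococcus makes lactic acid, and the pH falls as the culture becomes dense. Matching the starting pH does not prevent that. Acid and lactate can change uranyl speciation, and uranium can build up on cells over time. The cells also face more stress late in growth.

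Would the initial fit see any of this? No. It covers the period when cells are sparse and the medium has barely changed. A metal could leave that slope intact yet alter peak activity, growth yield or the decline afterwards. Copper need not act on the same phase as uranyl. I therefore see a real risk of a false negative, though I cannot say that a late effect is certain.

Does checking cost anything? Only analysis time, since the full traces will already exist. I would compare peak heat flow, total heat and the shape after the peak across doses, against the scatter of the triplicates.

So I would take copper forward and let the whole heat curve decide on uranyl. If it shows a reproducible change with dose, include uranyl and harvest where the curves diverge. If the full curves also overlap, send copper alone, and report no detectable uranyl effect in this medium.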